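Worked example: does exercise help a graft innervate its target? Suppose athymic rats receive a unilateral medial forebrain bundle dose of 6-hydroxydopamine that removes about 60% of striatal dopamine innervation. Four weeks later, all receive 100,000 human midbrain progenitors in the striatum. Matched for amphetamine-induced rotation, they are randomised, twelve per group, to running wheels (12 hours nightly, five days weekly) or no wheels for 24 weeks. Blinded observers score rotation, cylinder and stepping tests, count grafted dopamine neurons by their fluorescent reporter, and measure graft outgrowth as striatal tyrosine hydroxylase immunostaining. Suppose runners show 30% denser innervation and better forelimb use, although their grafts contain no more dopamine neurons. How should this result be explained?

Your lesion leaves about 40% of the rat's own dopamine innervation, and tyrosine hydroxylase staining labels those fibres as well as the graft's. Spared axons can sprout, and exercise can increase their growth or enzyme content. The amount needed is modest. If non-runners reached, say, 60% of normal density, a 30% gain would be 18 points, which host fibres could supply by rising from 40% to 58%. That is plausible over 24 weeks.

Equal graft neuron counts don't resolve this, since they fit both more outgrowth per neuron and no graft response at all. Nor does better forelimb use, which could follow host recovery or motor training itself. Because every rat has a graft, you cannot see what running alone does.

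You can conclude that running increased total striatal tyrosine hydroxylase staining and improved forelimb use in grafted rats, but not that it helped the graft innervate its target. Host sprouting could explain the whole result. To separate the sources, measure fibres co-labelled for tyrosine hydroxylase and either human-specific NCAM or your reporter, if it fills axons. Add lesioned, sham-grafted groups with and without wheels to test whether the behavioural benefit depends on the graft.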